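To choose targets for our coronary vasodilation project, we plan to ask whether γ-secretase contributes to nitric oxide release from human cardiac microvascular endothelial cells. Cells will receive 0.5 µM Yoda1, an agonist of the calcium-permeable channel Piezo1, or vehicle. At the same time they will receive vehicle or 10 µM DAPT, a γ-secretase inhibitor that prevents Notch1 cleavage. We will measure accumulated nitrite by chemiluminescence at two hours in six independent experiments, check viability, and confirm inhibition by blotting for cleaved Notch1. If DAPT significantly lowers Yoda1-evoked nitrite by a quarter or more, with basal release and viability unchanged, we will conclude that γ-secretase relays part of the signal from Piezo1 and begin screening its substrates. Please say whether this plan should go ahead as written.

For nitrite to accumulate in your wells, Yoda1 must open Piezo1, calcium must enter, nitric oxide synthase must respond, and its product must oxidize in the medium. Your conclusion places γ-secretase after the channel, so the question is whether DAPT could lower the number elsewhere in that chain while passing your checks.

Cell loss would do it, but viability covers that. Interference with chemiluminescence or general inhibition of the synthase should also lower basal nitrite, provided it is measurably above the blank. Two hours is short for a Notch transcriptional response, but that does not sink the hypothesis, since cleavage could signal without transcription and you will consider other substrates.

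That leaves the first step. If DAPT weakens channel activation by Yoda1, evoked nitrite falls, while basal release and viability stay normal because unstimulated channels are mostly closed. Cleaved Notch1 also falls, since DAPT inhibits its usual target regardless. Every criterion would be met without γ-secretase relaying anything.

Is that plausible enough to delay a screen? From general pharmacological knowledge, both compounds are hydrophobic, Piezo1 is sensitive to its membrane surroundings, and 0.5 µM Yoda1 is usually submaximal. You would be adding a twentyfold excess of DAPT at a point where a modest change in channel responsiveness could remove a quarter of the output. Simultaneous addition makes altered channel expression less likely, but leaves direct interference open. This is a risk rather than a demonstrated effect, though I am sure the present design cannot distinguish it from your hypothesis.

I would therefore add one measurement before committing to the screen. Record Yoda1-evoked calcium entry in these cells with and without DAPT, using your planned concentrations and simultaneous addition, and compare the initial rise with an unsaturated indicator. If entry is preserved while nitrite falls, a downstream role is reasonable and the screen should go ahead. If entry is reduced, hold the screen, because the lost nitrite may simply reflect a weaker stimulus.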